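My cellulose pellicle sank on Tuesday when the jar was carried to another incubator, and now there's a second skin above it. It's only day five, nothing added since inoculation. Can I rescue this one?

Yes, the culture is almost certainly fine. Young pellicles sink easily when jostled, and the second skin shows that the bacteria are still producing. The sunken piece won't thicken much or fuse properly with the new one, because cellulose forms mainly at the air surface.

I'd leave the jar alone and grow the new skin as your pellicle. Count its growth from Tuesday and move the harvest back by a few days. There should be plenty of sugar left at day five, so it doesn't need feeding. The old piece can stay until harvest, but weigh it separately if you're measuring yield, and record the jar as disturbed.

If the old piece is pushing against the new skin and you need a flat sheet, remove it now with sterile forceps. You may lose the skin too, but another should appear in two or three days. If this jar has to match other replicates, restart with about 10% of its liquid by volume in fresh medium. Fuzzy growth or a putrid smell would mean starting from stock instead.

Next time, put the jar in its final position straight after inoculation, away from shakers and busy doors, and set up a spare beside it.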